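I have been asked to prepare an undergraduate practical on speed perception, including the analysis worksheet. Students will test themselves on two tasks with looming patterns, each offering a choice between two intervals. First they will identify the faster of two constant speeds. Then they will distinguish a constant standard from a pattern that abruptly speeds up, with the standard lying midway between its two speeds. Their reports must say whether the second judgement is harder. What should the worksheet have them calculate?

Writing out the speeds settles the most important choice. The standard is V, and the changing pattern runs at V − d and then V + d. Students will want to record the increase, 2d, but the intervals are never more than d apart.

How much would that matter? Let each speed estimate carry independent Gaussian noise σ, and let Δ be test speed minus V in the first task. There, d′ = Δ/(√2σ). A student comparing end speeds in the second task has d′ = d/(√2σ), so the increase at threshold is 2Δ. One comparing the changes within intervals has d′ = 2d/(2σ), so it is 1.41Δ. Both would report a weakness despite having exactly the same noise in each task.

The worksheet will therefore have five steps.

1. Subtract V from the end speed on change trials to get d, and from the test speed on constant trials to get Δ.

2. Fit proportion correct against each, and find both 75% thresholds.

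3. Calculate your own d/Δ, then use the class's ratios to get an overall estimate and confidence interval.

4. Repeat the comparison using 2d, under a separate heading that identifies it as the full increase.

5. If you want Weber fractions, one way is to divide threshold d and threshold Δ by V.

I also need a paragraph on interpretation. Students watching looming patterns against a fixed standard are likely comparing start or end speeds, and only under that strategy does a ratio of 1 mean equal sensitivity. Making poor use of the increase itself can also yield 1. Anyone who wants to identify the cue can add a block with base speed varying widely between intervals, where sustained performance points to use of the increase.

My marking scheme will accept "the second judgement is harder" only when the class's d/Δ is reliably greater than 1.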